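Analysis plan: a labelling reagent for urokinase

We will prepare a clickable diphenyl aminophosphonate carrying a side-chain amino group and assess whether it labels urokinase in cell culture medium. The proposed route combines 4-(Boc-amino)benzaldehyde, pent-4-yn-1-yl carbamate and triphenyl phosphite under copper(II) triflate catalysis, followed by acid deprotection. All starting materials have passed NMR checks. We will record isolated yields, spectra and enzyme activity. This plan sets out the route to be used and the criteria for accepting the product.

The Boc route will proceed as proposed. An azide mask is needed when the aldehyde is a flexible lysine precursor, because mono-Boc aminopentanal cyclises and a second Boc fails to restore a useful condensation yield. Our starting material is a para-substituted aniline, whose rigid ring keeps the nitrogen out of reach of the aldehyde. An azide would therefore add handling hazards without solving any problem.

The components will be stirred with catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature. We will regard roughly 30–50% as a normal condensation yield. Because that expectation draws on few examples, a small batch will first be taken through both condensation and trifluoroacetic acid deprotection. The required moles divided by the product of those two fractional yields will set the scale.

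We will accept material whose NMR and mass spectra show Boc removal, an intact alkyne and both phenyl esters. Inhibition will be characterised by progress curves and jump dilution, and labelling will include inhibitor-pretreated controls. Gel bands alone will not be reported as proof of irreversible binding.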